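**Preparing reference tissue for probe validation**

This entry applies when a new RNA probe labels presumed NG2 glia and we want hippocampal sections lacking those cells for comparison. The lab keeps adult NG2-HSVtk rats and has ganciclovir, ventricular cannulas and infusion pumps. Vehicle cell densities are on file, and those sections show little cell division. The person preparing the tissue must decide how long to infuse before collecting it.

1. Infuse 10 mg/ml ganciclovir intraventricularly at 1 μl/h (240 μg daily) without interruption. Survivors divide to replace dead neighbors, which apparently makes nearly all of them drug-sensitive.
2. Collect at 48 hours. Expect about 85% loss after one day and over 99% after two, although resting division would suggest far less.
3. Confirm that NG2/Olig2 double-positive density is below 0.01 × vehicle density, because results are inconsistent between labs.
4. Interpret lost probe signal cautiously, since many neurons also die.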